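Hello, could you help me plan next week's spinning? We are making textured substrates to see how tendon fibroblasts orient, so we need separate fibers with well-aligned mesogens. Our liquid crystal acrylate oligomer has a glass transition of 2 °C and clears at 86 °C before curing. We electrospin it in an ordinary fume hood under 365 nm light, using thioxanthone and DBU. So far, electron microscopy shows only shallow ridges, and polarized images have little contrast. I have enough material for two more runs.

Spend one run with the collector surface at about 50 °C and the other unheated, changing nothing else. Your ridges are probably fibers that slumped before they gelled. Keeping them cool is tempting, but it also slows the crosslinking that they depend on. With moderate warmth, curing seems to gain more than flow does, which can preserve both texture and mesogen order. The benefit is not well quantified, so let your pair decide. Wash both substrates in dichloromethane, repeat your two imaging methods, and keep optimizing for quick gelation.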